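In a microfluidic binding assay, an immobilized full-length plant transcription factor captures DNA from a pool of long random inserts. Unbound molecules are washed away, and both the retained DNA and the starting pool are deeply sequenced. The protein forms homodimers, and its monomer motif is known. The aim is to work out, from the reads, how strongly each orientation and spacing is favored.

One would naturally count double-consensus reads. But capture depends on the whole complex, so for each arrangement, counted sites ≈ captured sites × f, where f is the fraction with two consensus-like halves. Tight packing can change one half's preferred bases, driving f toward zero even for the dominant site. A low count therefore cannot establish absence.

To remove that dependence, build whole-site matrices from long words enriched over input, constraining neither half. Because one normal half also causes capture, change the altered half's informative bases and rescan, requiring a sharp loss of matches.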